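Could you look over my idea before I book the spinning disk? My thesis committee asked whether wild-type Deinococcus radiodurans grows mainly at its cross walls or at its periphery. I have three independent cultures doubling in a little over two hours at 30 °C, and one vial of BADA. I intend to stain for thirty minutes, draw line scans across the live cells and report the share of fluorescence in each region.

Your scans would credit nearly everything to the periphery. With that pulse, the cross walls of this species stay essentially dark although they are being built. Nobody knows why, but the contrast gives you a landmark.

Stain exponential cells with about 30 µM BADA, adding 15 µM Nile Red halfway through the thirty minutes to show the cross walls. Wash and photograph an aliquot. The pattern is not widely tested, so check in separate channels that the cross walls are red only. Let the remainder double once in the incubator, confirm its usual pace, and photograph again.

Pick 40–50 freshly separated, symmetric pairs per time, without new ingrowth. First measure a single cell's complete green arc and red-only cross wall. Later, measure both kinds of wall around a daughter pair's exterior, ignoring its new partition. Fit ellipses with semi-axes a and b, and integrate √(a²sin²t + b²cos²t) over each arc's parametric angle t.

Compare times by Mann–Whitney. Provided the dye stays where it was incorporated, added green length shows peripheral expansion and added red-only length shows expansion of the former cross wall.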